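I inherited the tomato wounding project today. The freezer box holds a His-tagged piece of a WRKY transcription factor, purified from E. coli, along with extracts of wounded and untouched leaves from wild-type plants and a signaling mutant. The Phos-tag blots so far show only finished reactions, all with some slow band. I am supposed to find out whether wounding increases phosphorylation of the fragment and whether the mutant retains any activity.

It is tempting to read the mutant's slow band as residual activity, but I have no lane showing the fragment before it met an extract. Protein can leave E. coli phosphorylated without having a kinase domain of its own. If mine did, even an inactive extract would give that band. The evidence for this is too limited to predict my batch, so I have to look.

First, I will run untreated and phosphatase-treated fragment on Phos-tag and ordinary gels. A slow band that appears only with Phos-tag and fades with treatment means phosphate was already there. If there is none, I can go straight to the assay.

Otherwise I will dephosphorylate the stock, after checking that the activity I want does not depend on a priming phosphate. I need alkaline phosphatase without a His tag, in 50 mM Tris-HCl, pH 8.5, and 1 mM MgCl₂. Six hours at 37 °C is my first guess, but a pilot will set the dose and time at which the band stops declining. I will keep a mock tube alongside and watch for precipitation or breakdown.

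Next comes Ni-NTA, because leftover phosphatase would fight the leaf kinases. I will dialyze into kinase buffer containing neither phosphate nor EDTA, recheck on Phos-tag, and aliquot.

Every reaction gets that same batch, starting with 2 µg fragment, 30 µg extract protein and 50 µM ATP for three hours at room temperature. I also need a no-extract tube and, above all, complete mixtures stopped at time zero.

My score is f(end) − f(zero), where f = slow/(slow + fast). I will compare wounded with untouched within each genotype on one gel, check loading on an ordinary gel, and confirm that phosphatase removes the new shift. I can credit the mutant with activity only if it rises above its starting value. Even then, I am measuring the balance of kinases and phosphatases and cannot name an enzyme.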